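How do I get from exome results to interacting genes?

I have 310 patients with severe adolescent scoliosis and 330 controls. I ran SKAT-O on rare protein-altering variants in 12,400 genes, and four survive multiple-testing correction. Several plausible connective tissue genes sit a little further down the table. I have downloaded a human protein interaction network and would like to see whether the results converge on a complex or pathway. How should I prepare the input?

**Best answer**

You can use HotNet2, and you will probably end up scoring only your top 20 genes. That choice deserves most of your attention. Although the program spreads "heat" between neighbors, unscored genes rarely receive enough to appear in the results. In practice, it sifts your shortlist for genes that connect.

Prepare and run it this way:

1. Sort the full table by increasing p-value.
2. Get Benjamini-Hochberg values by computing 12,400 × p(j)/j at each rank j. A gene's q is the lowest such value at its own rank or any later one.
3. Drop genes missing from your network, then retain those with q under 0.5. Yes, I mean one half.
4. If that leaves under 20, go down the ranking until you have 20 network genes, however unimpressive their q-values look. Needing this step is normal.
5. Enter −log p as their heat and zero for everything else.
6. Run the program and present the results for each of its four δ edge thresholds, pointing out the recurring genes. There is no agreed way to pick a winner.

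Entering just your four hits would mostly tell you what you already know, if the software accepted so few. At your sample size, real genes often land just short of significance and need to be let in. However, entering 50 or 100 admits enough noise that false genes can outnumber real ones in the output. I would also skip the local FDR inflection approach from common-variant work, which behaves erratically on data like yours.

Afterward, look at the carriers behind each reported gene, since significant modules can contain bystanders. Mention any of your four hits that were dropped for lack of neighbors.

This advice has only simulation support and assumes that the causal genes sit close together. To see what chance produces in your data, shuffle patient and control labels and redo the tests, shortlist and network search many times.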